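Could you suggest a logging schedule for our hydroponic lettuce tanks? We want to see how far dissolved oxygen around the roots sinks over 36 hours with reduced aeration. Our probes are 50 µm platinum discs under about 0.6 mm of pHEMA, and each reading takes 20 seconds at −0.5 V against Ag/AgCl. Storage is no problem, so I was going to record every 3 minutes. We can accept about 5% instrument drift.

Record once an hour. Three minutes may let oxygen diffuse back, but repeated pulsing can itself raise the current from this kind of probe. Your schedule delivers 720 pulses, which could inflate the signal by more than half and hide the decline around the roots.

Work backward from your tolerance. The shortest interval is kT/E, where k is percentage gain per pulse, T is duration and E is acceptable percentage drift. Taking k as 0.1 gives 0.1 × 2,160 / 5, or about 43 minutes. Hourly logging leaves some margin and sacrifices little, since your coating needs over half an hour to follow a change.

That k rests on little evidence, so check it first. Keep three probes on hourly readings for 36 hours in air-saturated, protein-free buffer at fixed temperature, with three more at any faster interval you want. Average each pulse's last 5 seconds, fit magnitude against time, and calculate k = 100 × slope × interval / initial magnitude.

Finally, take air-saturated readings before and after the tank run. Higher readings afterward suggest pulsing drift, and lower ones suggest fouling.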